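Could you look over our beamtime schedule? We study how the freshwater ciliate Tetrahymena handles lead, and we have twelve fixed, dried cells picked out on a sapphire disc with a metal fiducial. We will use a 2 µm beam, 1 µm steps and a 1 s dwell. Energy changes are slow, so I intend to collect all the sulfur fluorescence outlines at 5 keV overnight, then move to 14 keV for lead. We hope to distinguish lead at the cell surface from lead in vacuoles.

Keep the single energy change, but run all twelve lead maps first. Exposure at 5 keV with settings like yours can make dried cells contract, and surface lead mapped afterwards could pass for vacuolar lead. Your fiducial would align perfectly without revealing the problem.

Start by photographing the twelve, and do all focusing on neighbours well away from them. Retain the whole spectrum at each 14 keV pixel. Should zinc already define the cells, you can stop there.

If it does not, drop to 5 keV, find the shortest adequate dwell on a spare, and record the outlines. Other groups have had conflicting experiences with shrinkage, so measure your cells again in closing photographs. After registration, treat a mismatch with the zinc edge beyond about 2 µm as a reason to cut the dose or rely on the starting photograph.

Also, Pb Mα at 2.35 keV will contaminate S Kα at 2.31 keV. Subtract a Pb Lα map scaled using a sulfur-free lead standard, but only where the maps align. Elsewhere, outline with phosphorus.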